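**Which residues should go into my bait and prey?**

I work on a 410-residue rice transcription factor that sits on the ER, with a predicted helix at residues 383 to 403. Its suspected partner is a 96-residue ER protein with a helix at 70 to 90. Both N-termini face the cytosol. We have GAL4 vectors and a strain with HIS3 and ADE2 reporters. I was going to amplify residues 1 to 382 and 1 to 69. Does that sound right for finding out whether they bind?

**Best answer**

Make the complete proteins, 1 to 410 and 1 to 96, your main test, and run your shorter versions beside them. Both proteins are tail-anchored, and cutting off that region can wipe out the signal, since it may be the binding site or hold the partners in place. Anchored fusions can switch on nuclear reporters, although nobody is sure how they get there.

1. Recheck the topology, then amplify each gene through its own stop codon. Only a cleavable signal peptide would need removing.
2. Put the GAL4 domains on the N-terminus, making each protein as bait and as prey. That gives four plasmids.
3. Make the corresponding four with your shorter inserts, adding stop codons. They are also your backup if the long fusions fail.
4. In each orientation, test long with long, long with short, short with long, and short with short. Plate without histidine and, more stringently, without adenine.
5. Run empty vectors, an unrelated tail-anchored ER protein and preferably a close relative of the partner. Empty vectors matter especially because your transcription factor may autoactivate as bait.
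6. Blot to verify that the short forms are made.

If only anchored pairs grow and the controls stay blank, the signal needs the anchor region. Don't claim that the helices touch, because you also changed where the proteins go. If short with short grows, the cytosolic parts are enough. If the unrelated protein scores too, suspect sticky helices. If everything is blank, try split-ubiquitin or rice cells before giving up.

To narrow down the site, shorten from the N-terminus with the anchor retained, and rerun the controls, as fragments can become less selective. Verify positives by co-localization and reciprocal co-immunoprecipitation of N-terminally tagged proteins, with and without anchors.

This advice rests largely on one transcription factor family, so your pair may behave differently. Step 4 will tell you.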